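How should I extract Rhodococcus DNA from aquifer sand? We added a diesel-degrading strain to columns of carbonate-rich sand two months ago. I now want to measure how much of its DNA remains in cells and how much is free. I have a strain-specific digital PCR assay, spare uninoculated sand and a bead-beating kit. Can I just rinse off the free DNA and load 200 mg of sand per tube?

Start by keeping the sand out of the bead tube. Loading it seems safest because it carries attached cells, but even 200 mg can lose more DNA than those cells contribute. Particles may bind released DNA or shield cells, although the cause is unproven. Returning solids often helps with soil, compost and sludge, whereas in sediment it can leave you with under 1% recovery.

1. To 200 mg of sand, add 800 µL of 0.12 M sodium phosphate (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone. Mix gently twice for 5 minutes, chilling in between.
2. Centrifuge at 500×g for 10 minutes at 4 °C and save the supernatant.
3. Wash and spin twice more with 400 µL of buffer, pooling all three supernatants.
4. Centrifuge the pool at 10,000×g for 30 minutes at 4 °C. Purify free DNA from the liquid without lysis.
5. Bead-beat the cell pellet alone in your kit's lysis buffer.

Support for this in sediments is limited, and labs report mixed outcomes, so test it on your spare sand first. Spike replicates with your gram-positive Rhodococcus, a gram-negative strain and free DNA, all distinguishable, at about 10^7 copies each. Wait 15 minutes. Using the same buffers throughout, extract the cell pellet alone, the solids alone, and both combined.

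Quantify a unique single-copy target for each spike, diluting to check for inhibition. Percent recovery is 100 × copies per µL of eluate × elution volume in µL ÷ copies added. If the combination gives less than the pellet, discard the sand or extract it separately. Choose elution volumes and dilutions from these numbers.

Measure every spike in both DNA fractions, since a few percent can cross over even without sand. Your established cells probably cling harder than fresh spikes, so also compare 16S yields and community profiles from real column material. Don't reuse the cell-only procedure for eukaryotes, because the slow spin removes larger cells.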